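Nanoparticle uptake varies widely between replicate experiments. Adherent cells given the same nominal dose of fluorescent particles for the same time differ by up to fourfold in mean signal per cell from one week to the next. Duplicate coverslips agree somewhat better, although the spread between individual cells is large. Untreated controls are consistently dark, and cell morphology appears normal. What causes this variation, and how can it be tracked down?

The likeliest cause is a changing delivered dose: particles aggregate differently in each preparation, and aggregates settle onto cells faster. Better agreement between duplicates points to something that changes between sessions, while a wide spread between individual cells is normal.

I'd address these in order:

- Dispersion depends on handling and serum. Use one serum lot, standardise sonication and mixing, and dose at a fixed time after dilution, with the same depth of medium.
- Cell density and growth state alter uptake. Seed counted cells, dose at about 60 to 70 percent confluence, keep a narrow passage range and test for mycoplasma.
- Microscope sensitivity can drift, which dark controls won't reveal. Lock the settings and image reference beads each session.
- Washing leaves variable amounts on the surface. Standardise it and use a membrane stain to exclude external signal.

To find the source, first reimage stored high and low slides together. If the gap vanishes, suspect the imaging. Otherwise, test three independently prepared suspensions on cells at two densities on one day, checking each suspension by dynamic light scattering and fluorimetry. Look for clumps on the cells too, especially with silica in serum-free medium, which can agglomerate there despite a good scattering result. Whether uptake follows the preparation or the density tells you what to tighten.

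Measure at least 100 randomly chosen cells per coverslip. If variation persists, include a reference condition in every run and compare treatments within each week.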